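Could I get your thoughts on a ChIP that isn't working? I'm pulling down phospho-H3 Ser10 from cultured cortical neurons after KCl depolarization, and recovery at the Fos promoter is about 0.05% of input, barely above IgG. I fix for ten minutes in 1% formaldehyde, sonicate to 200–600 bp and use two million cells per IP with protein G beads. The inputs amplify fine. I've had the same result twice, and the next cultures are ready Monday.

My first suspect is loss of the phosphate, through handling or timing. If you aren't already, add 10 mM sodium fluoride, 10 mM beta-glycerophosphate and a PP1/PP2A inhibitor such as 50 nM calyculin A from the first cold wash through the IP. The mark is transient, so start with about 15 minutes of 50 to 55 mM KCl. Quieting cultures overnight with 1 µM TTX and 100 µM APV lowers the baseline.

Next is the antibody. Ser10 phosphorylation at Fos often accompanies Lys14 acetylation, which blocks some clones, so try a ChIP-validated S10ph/K14ac antibody alongside yours, at 2 to 5 µg overnight. Your primers could also sit in the nucleosome-depleted promoter, so add a pair about 200 to 500 bp into the gene. Your fixation, fragment size and cell number sound fine.

Before Monday, run a total H3 IP on any leftover chromatin. It should recover a few percent of input. Poor recovery everywhere implicates the IP conditions, poor recovery only at Fos suggests nucleosome depletion, and good recovery points to the mark or its antibody.

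On Monday, compare untreated and stimulated cells with both antibodies, H3 and IgG, including a silent locus. Check Fos mRNA in a sister well at 30 to 60 minutes. If Fos rises but both phospho IPs fail, immunostain a 5 to 60 minute time course before spending more cultures on ChIP.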